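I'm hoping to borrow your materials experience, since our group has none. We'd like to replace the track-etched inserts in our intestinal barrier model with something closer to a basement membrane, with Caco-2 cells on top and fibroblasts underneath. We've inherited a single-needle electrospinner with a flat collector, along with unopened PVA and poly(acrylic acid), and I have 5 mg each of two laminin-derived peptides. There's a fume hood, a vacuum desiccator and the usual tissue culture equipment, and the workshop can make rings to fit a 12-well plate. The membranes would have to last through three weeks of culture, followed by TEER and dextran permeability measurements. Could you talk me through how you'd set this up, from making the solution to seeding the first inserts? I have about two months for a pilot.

I'd make heat-crosslinked PVA/PAA membranes, clamp them in rings and attach the peptides afterward. You'll need an oven, EDC, NHS and MES buffer. Wet strength is the main risk, so establish that before spending peptide.

Dissolve PVA at 10% in water at 90°C, cool, and mix with 10% PAA at about 2:1. Check that your PAA is the acid form, since the sodium salt crosslinks poorly. Start at 15 to 20 kV, 0.3 to 0.5 mL/hour and 15 cm, collecting on nonstick foil. Aim for 20 to 40 µm thickness, and get an SEM image if possible. Cure at 130 to 140°C for an hour. Without an oven, use glutaraldehyde/HCl vapor in the hood, followed by glycine quenching and thorough washing.

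Ask for two-piece rings with silicone gaskets, and mount the membranes wet because they swell. Spend two weeks getting this far, then leave spares in medium at 37°C to check durability.

In week three, activate with fresh 50 mM EDC/25 mM NHS in MES, pH 5.5, for 20 minutes. Rinse quickly and add 0.1 to 0.2 mg/mL peptide in PBS to both faces overnight. Each peptide needs a free amine, and at 0.5 mL per insert, 5 mg covers at least 50. Wash, disinfect in 70% ethanol, rinse and equilibrate in medium until it stops yellowing. Compare attachment on each peptide and a mixture, with coupled collagen as your fallback.

If your peptides tolerate alkali, you could also try a batch without coupling. Spin 10% PVA, 0.2% PAA, 2% glutaraldehyde and 100 µg/mL peptide, then cure in HCl vapor for two minutes in the desiccator, inside the hood. Soak directly in 1 M NaOH (corrosive) for 12 hours to retain the peptide, which leaches if water or medium comes first. Then quench and wash with medium until its pH holds. Retention over three weeks is uncertain, so follow cell coverage against peptide-free, NaOH-treated membranes before relying on it.

By week five, seed fibroblasts on the inverted inserts at about 20,000 per cm², allow four hours without drying, and turn them upright. Add Caco-2 the next day at 100,000 per cm², then feed every two to three days for 21 days.

Run your usual inserts, Caco-2-only membranes and cell-free blanks alongside, at least in triplicate. Blanks matter for both TEER and 4 kDa dextran, because swollen mats can slow diffusion themselves. If TEER stays low under a confluent layer, check the gasket first.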